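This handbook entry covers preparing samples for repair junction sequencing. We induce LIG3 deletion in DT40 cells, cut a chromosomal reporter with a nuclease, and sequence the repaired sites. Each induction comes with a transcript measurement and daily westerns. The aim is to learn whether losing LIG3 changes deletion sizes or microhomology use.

1. Choose the cutting time by ligase activity. Activity collapses by days 2 to 3 while the band persists, so waiting for a clean blot yields junctions from dying cells.
2. Prepare whole-cell extracts and score apoptosis daily through day 5, including day 3.5. Reports from different labs disagree, so check the timing for each line.
3. Incubate 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in ligation buffer containing ATP and magnesium for one hour at 25°C. LIG3 dominates this reaction, making purification unnecessary.
4. Deproteinize, run a gel, and calculate products/(products + linear substrate). Compare with diluted control extract to estimate remaining activity.
5. Fit cutting and harvest between the loss of activity and the rise of apoptosis, usually on days 3 to 3.5, even with a visible band. Junctions formed earlier may be LIG3's work.
6. Expect to recover junctions, because LIG4 and LIG1 still support cellular repair. Disable canonical joining to study the alternative pathway.
7. Confirm findings in nulls rescued by another mitochondrially targeted ligase, since undetectable LIG3 might still contribute.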